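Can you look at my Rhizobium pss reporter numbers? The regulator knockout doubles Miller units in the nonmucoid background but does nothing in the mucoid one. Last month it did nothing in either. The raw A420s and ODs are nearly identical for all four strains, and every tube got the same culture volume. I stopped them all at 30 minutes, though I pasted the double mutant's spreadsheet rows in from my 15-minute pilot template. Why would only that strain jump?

Those pasted rows almost certainly still use 15 minutes as the reaction time. Miller units are 1000 × A420 / (minutes × ml of culture × OD600), so dividing a 30-minute reaction by 15 exactly doubles the result. Your double mutant is the regulator knockout in the nonmucoid background, which is why only that strain jumps. With matching readings, volumes and times, all four must have nearly the same activity.

- Check the time cell and the formula itself, since the 15 may be typed in or linked to the pilot sheet.
- Change it to 30, confirm that the volume and blank references point to this run, and calculate one tube by hand.
- Give time its own column and fill one formula down all the rows. In future, paste in only the raw readings, as values.

Once corrected, this run should agree with last month's, with no detectable effect of the knockout on this pss reporter in either background under these conditions. You don't need to repeat the assay to fix it, though it is worth checking any other sheets made from that pilot template.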